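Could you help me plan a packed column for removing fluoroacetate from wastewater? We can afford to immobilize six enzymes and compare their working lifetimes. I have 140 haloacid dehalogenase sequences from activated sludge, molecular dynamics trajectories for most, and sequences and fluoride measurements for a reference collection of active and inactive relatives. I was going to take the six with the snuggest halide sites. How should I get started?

Settle the enzyme choice before buying resin, because a snug halide site does not reliably signal defluorination. Neither does membership of a particular clade. Distant residues, including the C-terminal tail, help determine whether fluoride is released, so use the whole protein. Align references and candidates end to end, one-hot encode the positions that differ, and fit a random forest to the reference outcomes. Express varied candidates with probabilities above roughly 0.8, plus a couple of lower scorers. Such predictions have had little prospective testing, so immobilize only enzymes whose activity you confirm by ion chromatography.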